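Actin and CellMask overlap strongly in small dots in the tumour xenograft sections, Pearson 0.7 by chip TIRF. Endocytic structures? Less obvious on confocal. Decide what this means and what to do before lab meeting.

Treat the dots as a probable artefact for now, and don't call them endocytic. Assuming your actin stain is phalloidin, my leading suspect is combining it with CellMask, which can leave dense spots of actin label on the waveguide. The mechanism is unclear, and CellMask aggregates bleeding into the actin channel could look similar. TIRF strongly emphasises anything touching the waveguide, which would explain the weaker appearance on confocal. Real structures could also gain contrast in TIRF, but CellMask applied to a section labels any exposed membrane, so it says nothing about uptake.

The Pearson value adds little. A few bright spots can produce 0.7, as can shared illumination patterns, uneven section contact or empty background. Autofluorescent granules are the other serious candidate, particularly in macrophages and near necrosis.

Start with the images you have. Look for dots on bare chip, which would implicate deposits or debris, and plot one channel against the other for individual dots. A nearly constant ratio suggests one signal detected twice. Then recalculate Pearson within viable tissue, with and without the dots.

The decisive experiment takes an afternoon: image co-stained, CellMask-only, phalloidin-only and unstained sections on separate chips, in both channels at your existing settings. Actin dots only after co-staining implicate the pairing. If a single stain gives dots in both channels, you have crosstalk, so use sequential excitation and tighter bandpass filters. If the unstained section has them, they're autofluorescence or scattered light leaking through the filter, so check laser blocking and avoid necrotic areas. If you only have time for one control, choose phalloidin alone. For the repeat, put the stains on adjacent sections on separate chips, which lets you compare structure but not fine colocalisation. Dilute CellMask freshly at a lower concentration and spin it at about 15,000 g for 10 minutes.

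If the dots persist with phalloidin alone, aren't autofluorescent and lie within cells, stain for clathrin or EEA1, with cortactin to check for actin-rich structures such as invadopodia. Showing actual endocytosis would need a tracer given before fixation.

At lab meeting, I'd show the TIRF and confocal images together and say: "These puncta are probably a co-staining artefact on the chip. We're excluding them from analysis and checking each stain alone."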